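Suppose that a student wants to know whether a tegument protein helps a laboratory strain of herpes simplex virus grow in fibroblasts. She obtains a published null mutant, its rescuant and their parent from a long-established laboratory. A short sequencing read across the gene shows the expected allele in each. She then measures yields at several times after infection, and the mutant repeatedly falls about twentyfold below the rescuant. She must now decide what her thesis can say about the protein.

Her comparison isolates the edit only if the two viruses are otherwise alike, and that must be tested. Picking a plaque fixes whatever variants its founder carried, passage introduces others, and tubes are sometimes confused. A reputable pair can thus be correct at the target yet differ by a dozen or more changes to proteins. Local reads cannot see these changes, and repeating the assay reproduces their effects.

1. Sequence the whole genomes of the stocks actually assayed, including the parent, and keep further passage to a minimum. Everything else depends on this step.
2. Align all reads to a single reference. Search for substitutions, indels, large deletions and foreign sequence. Confirm where the edit begins and ends, and note unresolved regions such as tandem repeats.
3. Record each variant's coding effect and calculate its frequency as supporting reads divided by total reads at the site. Intermediate frequencies suggest a mixed stock.
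4. Set the variant lists side by side. A true rescuant carries essentially all of the mutant's near-fixed variants outside the repair, so many variants unique to each cast doubt on the pedigree. Shared variants cannot alone explain the yield gap, but unshared ones might.
5. If the edit is the sole difference, attribute the phenotype to it, remembering overlapping and neighbouring genes. A sequenced, matching parent can stand in for the rescuant.
6. Otherwise, rebuild the pair from one clone and resequence it, or test whether independent mutants show the defect while several strains with the locus intact do not. A suspect variant also found in an unaffected strain is unlikely to be the sole cause.

Until then, the thesis should report the twentyfold gap and say that only the target was verified and other mutations have not been excluded. Evidence on how often pairs are mismatched is thin, so she must check her own. Many stray mutations have no detectable effect, and finding some would weaken her attribution without refuting it.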